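"Serum kills it, so it's safe." That is an easy mistake to make about a probiotic E. coli grown in rich broth. Raise it on glucose and salts, and it may flourish in the very same serum. We don't know the mechanism, but what looked like a fixed property depended on the cells' upbringing.

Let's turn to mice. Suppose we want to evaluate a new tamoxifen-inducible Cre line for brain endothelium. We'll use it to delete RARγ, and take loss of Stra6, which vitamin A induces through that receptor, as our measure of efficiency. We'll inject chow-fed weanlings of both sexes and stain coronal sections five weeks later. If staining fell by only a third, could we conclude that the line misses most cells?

Ask when our readout was established. We're treating it as a report on the present, although it was switched on before we intervened, and biological states can endure well beyond their causes. The rearing diet is our broth, and staining is our serum test. Chow provides plenty of vitamin A, so Stra6 is already there at weaning. Much of it remains for weeks after the receptor has gone, probably because the protein is slow to disappear. Successfully deleted cells would look like escapers, and we might reject an excellent line.

For Stra6 to report on the receptor, its induction must come after deletion. So keep mothers and then pups on vitamin A-free food, starting at embryonic day 14. At four weeks, give 2 mg tamoxifen a day for three days, including to Cre-negative littermates. At five weeks, supply 14,000 IU/kg. Stain a week later, when the controls have recovered, and check recombination directly before interpreting any vessels that still light up.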